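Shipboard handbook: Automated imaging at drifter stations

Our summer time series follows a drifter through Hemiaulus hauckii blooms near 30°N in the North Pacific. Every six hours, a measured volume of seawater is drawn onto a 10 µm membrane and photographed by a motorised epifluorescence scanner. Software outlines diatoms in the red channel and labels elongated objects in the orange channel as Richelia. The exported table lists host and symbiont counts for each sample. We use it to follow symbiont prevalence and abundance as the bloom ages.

Each symbiont entry in the table arises when an orange object stands out on a membrane. Richelia in these H. hauckii blooms may emit only red, blending with the chloroplasts while the membrane's optical interference hides its outline. The scanner can then label nearly all occupied hosts as empty, just as a person would.

1. Take hosts per litre from the scans, verifying the species. Retain orange symbiont counts for Rhizosolenia and H. membranaceus, but never use them as a positive control for H. hauckii, because they stay visible when its symbionts do not.
2. Make a gentle net tow at each sampling time and mount the living catch in seawater on glass. This removes the membrane from the image. Preserved material cannot be assumed to work.
3. Count H. hauckii cells chosen across many chains before disturbing them, because broken cells are hard to enumerate.
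4. Press the coverslip until the cells are slightly crushed, and tease their contents apart. Never skip this step, as intact cells can conceal Richelia even on glass.
5. Inspect by epifluorescence with red emission admitted. Accept any trichome with a terminal heterocyst, since shape identifies it in either colour. Log colour and heterocyst number. Enter negatives only for dispersed cells and list unreadable ones separately, so that poor preparations do not lower prevalence.
6. Compute prevalence as positives divided by cells scored. Multiply it by mean heterocysts per positive cell and by scanned hosts per litre to obtain heterocysts per litre. The net supplies only ratios because its catch is not quantitative.
7. Derive uncertainty from differences among chains and tows. State that the ratios are assumed constant with depth, since tows and water samples may cover different layers.
8. Compare scans, intact mounts and crushed mounts at the outset and whenever the water mass changes. Rely on the scanner alone only where symbionts are orange and the preparations agree. The evidence is observational and regional, and it does not show whether different membranes or optics would help.
9. Measure nitrogen fixation separately if it is needed, because these counts do not establish activity.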